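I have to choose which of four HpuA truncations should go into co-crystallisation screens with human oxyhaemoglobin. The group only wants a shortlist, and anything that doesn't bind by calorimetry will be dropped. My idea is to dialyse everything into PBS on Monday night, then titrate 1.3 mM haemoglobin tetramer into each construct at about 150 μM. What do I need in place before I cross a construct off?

A flat titration can come from proteins that really bind. Concentrated human oxyhaemoglobin and one version of HpuA can lose their interaction during overnight dialysis without reductant, even at 4 °C. I can't assume my truncations are exempt, so I could discard the best candidate.

Which protein gives out is unsettled, so I need to protect both. I'll put 1 mM β-mercaptoethanol in every beaker, which has bench experience behind it, though no recorded head-to-head test. I'll subtract a haemoglobin-into-dialysate blank and draw up the shortlist only from freshly prepared, protected pairs.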